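It is easy to read decisive statistical support for weak gene flow between two species as final, especially when several small species sets agree. With one sequence per species, however, the verdict can flip when other species or other exchanges enter the model. The explanation remains uncertain.

The wider point is that confidence calculated within a chosen test set says little about what happens when the set changes.

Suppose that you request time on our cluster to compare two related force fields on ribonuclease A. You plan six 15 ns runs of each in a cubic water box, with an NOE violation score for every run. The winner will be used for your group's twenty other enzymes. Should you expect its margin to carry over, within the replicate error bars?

Your test set has one member. Like the agreeing species subsets, six runs can concur while all omitting what would change the answer, in this case the other proteins. Expect those error bars to be too narrow, and be prepared for the order to reverse. Limited evidence from short simulations puts differences between related force fields at only hundredths of an ångström, which variation between proteins can exceed.

We recommend triplicates of dozens of diverse, ligand-free monomers. Combine each protein's replicates into one ensemble before scoring NOEs, since individual runs can violate a bound that together they satisfy. Review the largest violations for misassignment, and apply any justified correction under both force fields. Include J-couplings, hydrogen bonds and radius of gyration, which may favour different winners. For each metric, fit a mixed-effects model with protein random, and compare maximum-likelihood fits with and without force field by a likelihood-ratio test.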